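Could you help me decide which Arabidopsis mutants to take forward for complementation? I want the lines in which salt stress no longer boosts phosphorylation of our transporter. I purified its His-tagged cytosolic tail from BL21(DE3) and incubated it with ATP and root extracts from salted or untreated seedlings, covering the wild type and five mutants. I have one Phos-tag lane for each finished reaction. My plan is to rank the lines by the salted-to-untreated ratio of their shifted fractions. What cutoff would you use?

Before choosing a cutoff, find out how much tail was shifted to begin with. E. coli can phosphorylate a protein that has no kinase domain. That background would pull your ratios toward one, and you could spend months complementing a line that still responds. How often this happens is poorly known, so test your batch.

1. Run the stock with and without phosphatase on Phos-tag and ordinary gels. Look for a phosphatase-sensitive slow band unique to Phos-tag.
2. If you find one, treat the batch with alkaline phosphatase lacking a His tag until the band stops fading. Repurify on Ni-NTA so that the enzyme cannot oppose your kinases, dialyze into kinase buffer without phosphate or EDTA, and recheck.
3. Repeat the assay with that single batch, including no-extract controls and complete reactions stopped at time zero.
4. Calculate f = slow/(slow + fast), then f(end) − f(zero).

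Compare salted and untreated net gains within each genotype on one gel. Pursue lines whose salt response is reproducibly weaker than the wild type's, remembering that extracts report the balance of kinases and phosphatases.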